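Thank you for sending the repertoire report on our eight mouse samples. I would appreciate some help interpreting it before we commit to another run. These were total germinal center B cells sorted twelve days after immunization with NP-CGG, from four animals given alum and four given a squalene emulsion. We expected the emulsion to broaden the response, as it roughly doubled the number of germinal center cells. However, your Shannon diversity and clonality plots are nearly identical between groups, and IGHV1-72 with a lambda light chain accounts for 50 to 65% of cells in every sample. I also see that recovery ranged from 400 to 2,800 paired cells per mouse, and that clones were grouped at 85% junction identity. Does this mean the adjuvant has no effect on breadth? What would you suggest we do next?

No, it means that we detected no difference in clonal diversity in a system poorly suited to showing one. In C57BL/6 mice, NP strongly favors IGHV1-72 with lambda, so your 50 to 65% is expected and could mask changes among carrier-specific cells. The emulsion may also simply expand a similar mix of clones, and four mice per group would reveal only a large effect.

I would reanalyze before paying for another run. Shannon diversity depends on sampling depth, and yours varies sevenfold, so the first step is to subsample every mouse repeatedly to 400 cells, plot rarefaction curves and check whether recovery tracks with adjuvant. Next, analyze the IGHV1-72/lambda cells separately from the rest, keeping the mouse as the unit of comparison. The smallest sample will have only 140 to 200 remaining cells, so treat that result as exploratory.

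The 85% threshold is reasonable in general, but independent NP clones have similar junctions and can get merged. Repeat the grouping at 90 and 95%, using light chains to split clones where possible. Comparing mutation loads and the frequency of the affinity-enhancing W33L substitution may also reveal a difference in selection.

If the groups still overlap and the curves level off, similar clonal diversity at day 12 is a fair conclusion. Curves that keep climbing mean you need more cells. Neither outcome tells you which epitopes are recognized, so if you saved serum, run ELISAs against CGG and against lightly and heavily conjugated NP-BSA for a cheap look at carrier responses and affinity.

For a new experiment on breadth, I would use an unconjugated protein, with six to eight mice per group and at least 2,000 paired cells each, at days 12 and 21. Hashtagging lets you pool both groups and reduces cost and batch effects. If you need to keep NP-CGG, sort NP binders, CGG binders and double negatives separately, recording their original frequencies. Consider a lighter conjugate too, since dense NP gives NP binders an avidity advantage that can crowd out carrier-specific cells. The right density for CGG is uncertain, so check by flow that both populations are well represented before sequencing.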